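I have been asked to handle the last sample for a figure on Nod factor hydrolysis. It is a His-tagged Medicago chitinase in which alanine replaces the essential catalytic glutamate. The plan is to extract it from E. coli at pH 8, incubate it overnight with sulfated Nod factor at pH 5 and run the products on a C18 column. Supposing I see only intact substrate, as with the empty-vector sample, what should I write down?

I would hesitate over that trace for an intact chitinase, because pH 8 extraction with a pH 5 assay can miss genuine Nod factor cleavage. That would call for comparing preparations and assaying at pH 7 too. This protein, however, lacks the glutamate that donates a proton to the glycosidic bond. It is an inactive control, and gentler handling cannot put that residue back. Intact substrate is the correct result. I will check on a gel that the protein is present, run the assay as planned and record a blank as no detectable cleavage.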